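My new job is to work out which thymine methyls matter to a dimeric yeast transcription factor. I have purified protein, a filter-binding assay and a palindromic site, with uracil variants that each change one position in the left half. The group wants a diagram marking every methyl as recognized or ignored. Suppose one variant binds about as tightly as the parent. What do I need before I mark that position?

First I need Kd values for C:G and 5-methyl-C:G at that position, measured side by side. Uracil gives me only the net change in binding energy, which can be tiny even when the complex is different. Purified phage 933W repressor behaves this way at one operator position: uracil leaves affinity nearly intact while sharply changing the footprint, and a methyl on cytosine improves binding roughly fivefold or more.

So I will order both duplexes, changing only the left half and remembering that they need a new partner strand with guanine opposite the substitution. I will titrate them under identical conditions and divide the unmethylated Kd by the methylated one. A ratio clearly above one means the position is sensitive to a methyl. Comparing C:G with the parent won't do, because several groups change at once.

Next, to look at the complex, I can label the thymine, uracil and methylcytosine duplexes on one end of one strand. Each gets a DNase I digest without protein and another with saturating protein. Protection of the untouched right half will confirm binding. If the free duplexes cut alike but the bound ones differ, the complex has changed, and I can't assume its Kd isolates what the methyl normally contributes.

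Is this sure to work? I can rely on the cytosine pair to test the effect of one methyl in that background, and footprinting is a workable way to search for a changed complex. I can't count on my yeast protein behaving like the repressor, since how often that happens elsewhere isn't established. Nor would a positive result prove contact, as a methyl can act through stacking or shape. It would still support recognition, which is what the diagram is about.

I'll order the cytosine pair and pencil the position in as unresolved while I wait.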